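When does a count reveal more about the counting rule than about nature?

Mobile DNA elements called SVAs sometimes take adjacent sequence along when they copy themselves. Analysts who accept only long segments with a unique genomic match miss the tiny ones and those shared by related copies, so they underestimate how often this happens.

Mammary progenitors are often counted by the visible organoids they form. A population that makes small clones then appears to have fewer progenitors, although replating shows that its empty-looking wells contain productive cells. Each rule overlooks one particular class of true cases.

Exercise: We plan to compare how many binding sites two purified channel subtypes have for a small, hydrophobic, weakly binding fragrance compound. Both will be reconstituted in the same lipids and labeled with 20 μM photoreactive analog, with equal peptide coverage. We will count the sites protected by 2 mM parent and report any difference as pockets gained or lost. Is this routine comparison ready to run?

Solution: The plan compares two groups through one obligatory criterion. If true cases pass less readily in one group, a difference in detectability looks like a difference in number. Protection corresponds to segment length or organoid visibility, and the subtypes to the cell populations. Either count could be too low, and a shared pocket could be declared missing from one subtype. The analogy cannot tell us which.

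The plan needs revision, because real sites can remain labeled at a hundredfold excess of parent. The evidence is thin, and the cause uncertain. There is also no single decisive retest like replating, so combine several kinds of evidence. Titrate the probe on both subtypes at 3, 10, 30 and 100 μM, comparing saturation rather than absolute labeling. Rank protected sites that label at low concentrations first. Report unprotected sites separately as unresolved, advancing those that label early, plateau and have structural or functional support. When matching pockets between subtypes, allow one or two helical turns from each labeled residue.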